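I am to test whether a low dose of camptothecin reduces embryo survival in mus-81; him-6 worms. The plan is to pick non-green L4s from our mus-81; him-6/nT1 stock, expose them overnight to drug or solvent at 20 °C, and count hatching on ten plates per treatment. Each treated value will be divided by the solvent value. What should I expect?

My baseline will come from animals one generation removed from a balancer, and I am treating that history as irrelevant. But the way a parent was maintained can affect a measurement on offspring that no longer carry the balancer. When treatment and control have the same ancestry, both inherit the problem, and no number of plates exposes it.

I couldn't work out the direction from first principles, because the cause is unknown. It is simply a known feature of this double mutant that nT1-derived homozygotes give no viable progeny. So I expect zero with solvent and zero with drug, leaving no ratio to calculate. I might also write the genotype off as completely lethal and abandon a workable experiment.

With the chromosome I mutation balanced over hT2 instead, about 15–20% of the eggs hatch. The direct comparison is thin and background differences aren't excluded, but that estimate is supported by continued propagation and a second allele.

I will outcross the mutations at least four times, build mus-81/hT2; him-6 with the GFP-marked balancer, and freeze it early. I will assay only non-green L4s from green mothers, since later generations fluctuate, and run solvent plates first to confirm that there is survival for the drug to reduce. If those also give nothing, I will recover the genotype from unbalanced heterozygotes before calling it lethal.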